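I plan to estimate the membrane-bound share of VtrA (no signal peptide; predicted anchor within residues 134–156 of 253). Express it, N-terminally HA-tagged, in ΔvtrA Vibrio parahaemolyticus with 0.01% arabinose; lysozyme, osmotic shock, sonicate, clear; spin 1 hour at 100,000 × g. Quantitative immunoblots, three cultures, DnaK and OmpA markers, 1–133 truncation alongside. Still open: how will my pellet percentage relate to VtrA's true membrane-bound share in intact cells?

The blot reports HA epitope on material that sediments, so the question is how closely sedimentation follows membrane insertion. Without a signal peptide, the hydrophobic segment at 134–156 can itself direct insertion into the inner membrane, leaving the N-terminal domain in the cytoplasm. Such an anchor survives osmotic shock and sonication.

The tag could conceivably disturb targeting, but it would have to interfere with recognition or orientation of a helix more than 130 residues away. HA is nine residues long, is not a hydrophobic targeting segment, and has no signal peptide to mask. An appreciable effect is unlikely.

Unanchored protein could also pellet through aggregation or association with DNA. Modest induction, DNA shearing and the clearing spin limit both. The 1–133 truncation carries the same DNA-binding domain and shows what happens without the anchor: it should follow DnaK into the supernatant. It cannot exclude aggregation specific to the full-length protein, but that would have to be extensive yet escape clearing to explain a dominant pellet signal.

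In the other direction, some membrane is discarded during clearing, and the smallest vesicles may remain in the supernatant, which the outer membrane marker OmpA tracks imperfectly. These losses matter little when nearly everything is anchored. As a rough illustration, a true share of 95% would still read about 90% if half the membrane were lost at clearing. Clipped, soluble HA fragments can be distinguished by size.

The pellet percentage should thus be a reasonable approximation of the membrane-bound share, probably a slight underestimate, with most full-length VtrA pelleting alongside OmpA. It should be calculated as pellet divided by pellet plus supernatant, using the full-length band, equal cell equivalents and signals in the linear range, with recovery checked against the input. If DnaK and the truncation remain soluble, the result supports VtrA being predominantly membrane-bound under these expression conditions.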